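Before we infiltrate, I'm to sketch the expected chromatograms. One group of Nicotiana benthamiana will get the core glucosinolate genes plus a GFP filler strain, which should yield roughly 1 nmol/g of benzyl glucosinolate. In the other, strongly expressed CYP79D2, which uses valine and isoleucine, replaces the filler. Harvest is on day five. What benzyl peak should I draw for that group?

Copying the control peak across would assume that a side reaction carries on unchanged while its pathway takes on a heavy new load. Shared pathways often don't allow that, so an addition can affect a product that it never makes.

That alone wouldn't tell me the size, but CYP79D2 is known to be able to take the benzyl background below detection, perhaps because its oximes crowd out the host's. Drawing 1 nmol/g would overstate the leaf's share.

I'll draw little or no peak. It follows that the GFP leaves are no fixed blank: a similarly active candidate showing 1 nmol/g might have made all of it, and subtraction would erase that. When we test candidates, I'll keep both groups as controls at matched strain doses, report unsubtracted values with detection limits, and specify the core gene set, since switching it can change the profile.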